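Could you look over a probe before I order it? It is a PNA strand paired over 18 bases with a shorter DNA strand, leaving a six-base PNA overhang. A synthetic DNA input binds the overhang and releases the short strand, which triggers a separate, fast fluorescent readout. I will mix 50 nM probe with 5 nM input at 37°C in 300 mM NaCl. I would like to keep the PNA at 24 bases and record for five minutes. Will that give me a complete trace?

Lengthen the overhang to ten bases and record for at least an hour. Keep your 24-base total by shortening the duplex to 14 pairs, provided it stays stable, since that should barely affect speed. Avoid self-complementary or purine-rich PNA.

Six bases and five minutes would suit an all-DNA probe, whose rate constant levels off near 10⁶ M⁻¹s⁻¹ at that toehold length. Displacing DNA from PNA is much slower, probably because strong PNA–DNA pairs must break. Under your conditions, the rate keeps climbing through ten bases, by up to about twofold per base, and even then only approaches 10⁵ M⁻¹s⁻¹.

With probe in excess at concentration R, the time to 90% signal is about 2.3/(kR). At 50 nM, expect 8 minutes at best, or 26 minutes with a cautious k of 3 × 10⁴ M⁻¹s⁻¹.

These figures rest on a narrow range of sequences, so measure yours. Read every 20 seconds, fit F(t) = F₀ + A[1 − exp(−k_obs·t)], and calculate k = k_obs/R. Confirm the endpoint independently, because slow traces can look finished.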